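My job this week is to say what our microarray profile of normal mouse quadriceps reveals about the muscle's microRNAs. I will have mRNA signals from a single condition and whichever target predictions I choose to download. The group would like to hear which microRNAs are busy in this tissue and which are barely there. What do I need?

The natural first try is to read target expression as an upside-down microRNA gauge. But in arrayed mouse tissues, elevated targets don't pick out detectably scarcer microRNAs than unshifted targets do. Depressed targets do go with greater average abundance, including in skeletal muscle.

So I'll look downward only. I'll take each family's expressed, conserved TargetScan targets and run a one-sided rank sum test against all expressed predicted targets. That yields leads of modest reliability. I'll send the important ones for RT-PCR, and call nothing "barely there" without measuring it.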